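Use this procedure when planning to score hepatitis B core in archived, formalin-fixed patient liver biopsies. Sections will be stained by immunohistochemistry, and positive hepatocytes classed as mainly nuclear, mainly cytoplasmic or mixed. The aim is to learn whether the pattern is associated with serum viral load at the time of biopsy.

The core in these sections comes from natural infection, with nothing transfected. Added polymerase plasmid is a concern in Huh7 cultures carrying core arginine mutants, where an excess has been described as weakening nuclear accumulation. A biopsy has no such dose to adjust, so standard pathology practice applies.

1. Select blocks with adequate tissue and cut fresh sections, because stored slides can lose antigenicity.
2. Use one antibody, dilution and retrieval protocol, since staining conditions can change the apparent pattern.
3. Include known positive liver, uninfected liver and a section without primary antibody in each run. These reveal failed staining and background.
4. Define the three categories beforehand, so that borderline cells are handled consistently.
5. Have two readers score coded slides without clinical information. This limits bias and lets you measure agreement.
6. Calculate each category's share of positive hepatocytes per patient, because cells within one biopsy are not independent observations.

Once the run controls pass, use the scores as read and test their association with viral load.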